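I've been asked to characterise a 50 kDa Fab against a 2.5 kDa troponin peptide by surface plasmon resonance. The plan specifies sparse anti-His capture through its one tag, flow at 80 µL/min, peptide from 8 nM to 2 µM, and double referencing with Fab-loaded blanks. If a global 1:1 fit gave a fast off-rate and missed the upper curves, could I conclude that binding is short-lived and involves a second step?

Most people would suspect mass transport, but sparse capture and fast flow make that unlikely. What catches my eye is that a lightly anchored material meets a new solution and is assumed to remain in place. When such material moves, its movement gets read as biology. Pouring agar over an antimicrobial peptide can produce streaks of inhibition far from the bacteria that made it, probably by carrying it along, so an innocent neighbour gets the credit.

My movable material is Fab, twenty times heavier than the peptide, so a 1% loss cancels a fifth of the maximum signal. That could produce both the misfit and an exaggerated off-rate, and neither conclusion would follow.

With single-His capture, antigen binding itself can apparently release Fab, by an unproven mechanism, and even Fab-loaded blanks miss it. I'll look for downturns and below-baseline tails that deepen with concentration, and exclude binding to the reference. If they're there, I'll replace the global fit. Each association gets its own exponential, stopped before the downturn, and the slope of observed rate against concentration gives ka. Dissociation gets R = A × exp(−kd × t) + offset, with the offset free to go negative.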